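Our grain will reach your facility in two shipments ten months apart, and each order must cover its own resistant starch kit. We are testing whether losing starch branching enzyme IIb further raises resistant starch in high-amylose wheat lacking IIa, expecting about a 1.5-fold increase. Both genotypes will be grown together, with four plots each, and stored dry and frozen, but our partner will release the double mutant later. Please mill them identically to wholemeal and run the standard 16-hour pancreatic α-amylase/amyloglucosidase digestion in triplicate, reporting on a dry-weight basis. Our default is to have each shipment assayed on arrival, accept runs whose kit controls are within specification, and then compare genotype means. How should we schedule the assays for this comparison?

Growing both genotypes together takes care of season and site, and four plots each gives you biological replication, provided the triplicates are averaged within plots. Identical milling and dry-weight reporting address processing and moisture differences. Ageing is not much of a concern either, since starch in dry, frozen grain has very little molecular mobility.

The harder issue is that the double mutant arrives later. Assaying on arrival would put one genotype entirely in one session with one kit, and the other in a session ten months later with another. Any shift between those sessions would be indistinguishable from the effect of losing IIb, however many replicates we ran.

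Would passing kit controls exclude such a shift? They show that the control materials read within a tolerance. Resistant starch, however, is whatever survives 16 hours of digestion, so it depends on enzyme activity, agitation and the substrate itself. High-amylose wholemeal may still be digesting appreciably at that point, and could respond to a change in amylase activity that barely moves a control. We have no measurement of that sensitivity for your grain. As an illustration, a 15% shift either way would turn a true 1.5-fold increase into about 1.3 or 1.7, and could make no increase look like a modest one.

Reassaying retained grain alongside the second shipment would get around this, but would make the first run redundant for your comparison. Waiting costs you no time, because the comparison cannot be made until the double mutant arrives, and both genotypes will then be the same age. Each order can still pay for its own kit without that kit being tied to its samples.

Please have us hold the first shipment as sealed, frozen whole grain until the second arrives. We will then mill all eight plot samples together and assay them with one fresh kit lot, in three runs that each contain every plot once in random order.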